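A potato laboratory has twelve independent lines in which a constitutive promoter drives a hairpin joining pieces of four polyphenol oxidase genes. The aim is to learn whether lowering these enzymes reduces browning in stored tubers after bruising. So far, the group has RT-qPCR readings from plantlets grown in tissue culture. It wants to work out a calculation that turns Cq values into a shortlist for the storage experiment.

A Cq reading reflects a transcript's abundance, which is set by its production and removal. In a simple model, a gene transcribed at rate s and degraded with rate constant d settles at s/d. A hairpin adds a removal term k. Regulation among family members may also shift transcription to s′. Expression relative to wild type is then

R = (s′/s) × d/(d + k).

Both factors can differ between genes and between conditions. A constitutive promoter supplies the hairpin but fixes neither factor. If compensation outweighs the extra removal in tubers, R exceeds one there, however low it was in plantlets. No calculation on plantlet readings can reveal this, so R must be measured for every gene in stored, bruised tubers.

To obtain R, note that product doubles each cycle at 100% efficiency, making the starting amount proportional to 2^(−Cq). Correcting for input gives ΔCq = target Cq − mean Cq of stable references. Subtracting wild-type ΔCq from the same tissue, treatment and time gives ΔΔCq, and hence R = 2^(−ΔΔCq).

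The procedure follows from this:

1. Track stored wild-type tubers through bruising, and select early and later times covering each gene's expression.
2. Sample all candidates, wild type and an empty-vector line at those times, using tubers from at least three plants each.
3. Determine R for each target and untargeted paralog, with primers outside the hairpin pieces.
4. Shortlist on the separate values, allowing for transcript abundance. A mean below one can contain an R above one.
5. Redesign the hairpin, or restrict the conclusion, if a gene escapes everywhere.
6. When scoring browning, remeasure transcripts, assay total enzyme activity and require independent lines to agree.

Compensation is only a plausible mechanism, and the limited evidence behind this advice is fungal. Comparing plantlet and tuber values will show whether knockdown shifts in these potatoes.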